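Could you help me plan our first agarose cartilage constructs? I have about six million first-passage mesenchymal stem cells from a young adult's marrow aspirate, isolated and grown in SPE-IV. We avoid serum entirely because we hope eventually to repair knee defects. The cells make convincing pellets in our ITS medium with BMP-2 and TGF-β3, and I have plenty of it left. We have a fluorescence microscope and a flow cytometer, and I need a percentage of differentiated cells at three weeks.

Marrow stem cells expanded without serum can die in agarose in the very medium that differentiates them as pellets. The loss can be evident by day 10, its cause is unsettled, and a chondrocyte control will look fine regardless. Your most important step is to include 5% SPE-IV from the first feed to the last, which preserves viability and permits differentiation while keeping you serum-free.

For the medium, supplement high-glucose DMEM to final concentrations of 5% SPE-IV, 1% insulin-transferrin-selenium (ITS), 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2. Please do not rely on the albumin in ITS+ instead, as we do not know what provides the protection.

On day 0, mix your cells into 2% low-melting agarose at 9 million/mL. You have enough for about six 100 µL disks in a 24-well plate. Give five the full medium and withhold SPE-IV from one. Feed them every day for three days and every two to four days thereafter.

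Around day 10, examine the unsupplemented disk and one supplemented disk, both undigested, with a live/dead stain. The benefit has been reported by just one laboratory and its size is unclear, so repeat this with later donors. If you ever change expansion medium, titrate around 5% and check differentiation as well as survival.

On day 21, incubate each remaining disk for an hour at 37°C in 500 µL of agarase at 100 U/mL. Use a fixable viability dye, then a surface integrin α10 antibody, and finally fix, permeabilize and stain for cartilage-specific procollagen IIB. Be prepared to exclude about half the cells as dead, which may reflect extraction.

Report the percentage of live cells positive for IIB, since α10 alone reads low. Do not be discouraged by missing matrix, because type II collagen can still be wholly intracellular at this stage.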